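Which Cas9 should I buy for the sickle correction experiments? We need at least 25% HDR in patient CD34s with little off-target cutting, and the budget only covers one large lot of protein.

Buy HiFi Cas9, the R691A variant, sold by IDT and, including GMP grade, by Aldevron as SpyFi. As an RNP, it can support HBB correction above 25% in patient CD34s with much less off-target cutting than wild type. eSpCas9(1.1) and SpCas9-HF1 often lose activity in this format.

Before committing, test a small vial, ideally from the same lot, with your guide and donor. Start around 300 µg/mL Cas9 with a 2.5-fold molar excess of chemically modified sgRNA, after 48 hours of prestimulation. AAV6 usually gives higher HDR in culture, while ssODNs are cheaper and often preserve engraftment better.

Deep sequence HBB and the off-targets in edited and mock CD34s, including the chromosome 9 site if you use R-02. Cover both computationally predicted sites and experimental hits, since cell-line GUIDE-seq can miss sites edited in CD34s. Then order the grade your eventual application requires and store single-use aliquots at −80°C.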